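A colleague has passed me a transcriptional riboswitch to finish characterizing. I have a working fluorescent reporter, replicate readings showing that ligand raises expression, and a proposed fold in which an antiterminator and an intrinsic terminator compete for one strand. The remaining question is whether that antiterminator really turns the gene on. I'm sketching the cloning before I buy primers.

My first instinct is to flip every shared pair across the terminator stem and expect darkness. But retaining pairing, GC content and the U-tract doesn't mean retaining function. A terminator can start leaking after only four flips at its loop end, and then my off mutant comes out on. The cause isn't settled, so predicted stability can't clear a design. I need to break the antiterminator while showing that the terminator still works.

First, I'll mark the terminator pairs whose 5′ bases also pair in the antiterminator.

Second, I'll accumulate flips one at a time from the loop end of that segment, and separately from its other end. The usable range might stop at two or three, so jumping ahead could miss it.

Third comes the part I can't economize on. Every mutant, plus wild type, needs a twin with the aptamer deleted, upstream antiterminator strand included. This shows what the terminator does without a competitor. Spoiling the U-tract wouldn't tell me why a mutant was bright.

Fourth, I'll read the intact switches with and without ligand, alongside their twins. Readthrough is (F − B)/(C − B), taking F from the twin, B from cellular background and C from a matched reporter lacking any terminator.

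Fifth, I'll retain mutants whose twins stay near wild type, considering both replicate scatter and the switch's dynamic range.

If a switch is dim in both conditions and its twin is normal, I have support for lost antitermination. If it's bright and its twin leaks, I've damaged the terminator and learned nothing against the model. If it's bright with a normal twin, I'll suspect an unintended fold with upstream RNA. I'll base my answer on the smallest locked-off mutants and check agreement between directions.

The flip counts rest on thin evidence. My terminator could tolerate more, or my antiterminator could require more. If nothing qualifies, I'll mutate the upstream strand where the aptamer allows. I wouldn't carry this plan directly over to translational or Rho-dependent switches.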